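Deuterium on the ring of nicotinic acid lets researchers trace it into the coenzyme NAD+. In mice lacking the usual pathway, dosing still raises NAD+, but without label, probably because an enzyme swaps rings along the way. Whenever detection requires something beyond production, real production can go uncounted.

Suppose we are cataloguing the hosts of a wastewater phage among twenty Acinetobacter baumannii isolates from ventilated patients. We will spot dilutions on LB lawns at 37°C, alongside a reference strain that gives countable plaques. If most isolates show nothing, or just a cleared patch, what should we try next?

A plaque, like a retained label, is an additional demand: the phage must both multiply and spread visibly on agar. In A. baumannii, plaque-free pairs can replicate in broth, for unknown reasons, so the catalogue could omit real hosts. Since these phages may not multiply on agar at all, change the culture conditions as well as the measurement. Turbidity won't suffice, as growth can continue despite replication.

1. Dilute each unresolved isolate 1:100 into LB, in triplicate, with 10^4 PFU/ml phage.
2. Include known-host, phage-only and bacteria-only controls.
3. Shake at 37°C for three days, transferring 1:100 daily.
4. Titre filtered samples on the reference strain each day.
5. With clean controls, record titres persisting well above carryover as "replicates in liquid".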